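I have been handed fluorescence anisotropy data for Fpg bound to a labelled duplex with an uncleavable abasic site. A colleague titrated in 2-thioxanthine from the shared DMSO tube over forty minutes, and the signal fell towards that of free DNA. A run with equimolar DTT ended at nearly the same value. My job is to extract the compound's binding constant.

Curves like these can arise when disulfide formed in the DMSO stock oxidises the zinc finger that grips DNA. Equimolar DTT may merely slow this, so a fitted affinity could be meaningless.

I will check the tube by LC-MS and try fresh, DMSO-free thione, which I expect to be inactive. Using the indicator PAR at 500 nm without EDTA, I will compare zinc release rates with no reductant, equimolar DTT and fivefold excess TCEP. If release tracks the falling anisotropy and TCEP stops both, I will seek confirmation of oxidation by non-reducing mass spectrometry.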